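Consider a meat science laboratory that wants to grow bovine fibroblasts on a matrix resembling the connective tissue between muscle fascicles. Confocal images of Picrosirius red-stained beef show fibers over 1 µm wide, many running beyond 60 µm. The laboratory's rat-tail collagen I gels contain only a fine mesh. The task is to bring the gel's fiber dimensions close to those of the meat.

Bundles of this size call for crowding the collagen with 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Gelation at 4 °C, the traditional way to enlarge fibers, is likely to leave them too small. Polymer size is the decisive choice: at equal occupancy, heavier PEG yields shorter, thinner fibers, perhaps because viscosity impedes assembly. Collagen without a crowder is finest.

The final PEG concentration in mg/mL equals occupancy × M / (2.52 × R³), with occupancy as a fraction, M in g/mol and hydrodynamic radius R in nm. Taking R as 2.5 gives roughly 200 mg/mL.

Dissolve PEG at 400 mg/mL in PBS and combine it with an equal volume of 2.25 mg/mL collagen neutralized to pH 7.5. Incubate for one hour at 37 °C, then wash twice with PBS.

Because the evidence is limited to one rat-tail collagen system and the radius is approximate, try neighboring concentrations and compare confocal reflectance images with the tissue using identical ridge detection. Measure stiffness as well, since bundling can raise it severalfold.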